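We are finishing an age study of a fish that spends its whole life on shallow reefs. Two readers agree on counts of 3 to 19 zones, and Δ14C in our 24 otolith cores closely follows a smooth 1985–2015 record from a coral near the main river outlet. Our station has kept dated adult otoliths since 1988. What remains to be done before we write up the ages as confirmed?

First find out whether local fish record the same Δ14C as that coral. Neither its smoothness nor the river tells you whether it runs high or low.

1. Mill the outer 0.2 mm beside the sulcus from 25 to 30 archived otoliths across sites and decades.
2. Measure Δ14C and regress it on each edge's formation midpoint.
3. Compare slopes, and subtract this line from the coral's over shared years.

If the coral is higher, your matching cores imply ages too young by roughly that difference divided by the annual decline. Judge the counts against the edge series.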